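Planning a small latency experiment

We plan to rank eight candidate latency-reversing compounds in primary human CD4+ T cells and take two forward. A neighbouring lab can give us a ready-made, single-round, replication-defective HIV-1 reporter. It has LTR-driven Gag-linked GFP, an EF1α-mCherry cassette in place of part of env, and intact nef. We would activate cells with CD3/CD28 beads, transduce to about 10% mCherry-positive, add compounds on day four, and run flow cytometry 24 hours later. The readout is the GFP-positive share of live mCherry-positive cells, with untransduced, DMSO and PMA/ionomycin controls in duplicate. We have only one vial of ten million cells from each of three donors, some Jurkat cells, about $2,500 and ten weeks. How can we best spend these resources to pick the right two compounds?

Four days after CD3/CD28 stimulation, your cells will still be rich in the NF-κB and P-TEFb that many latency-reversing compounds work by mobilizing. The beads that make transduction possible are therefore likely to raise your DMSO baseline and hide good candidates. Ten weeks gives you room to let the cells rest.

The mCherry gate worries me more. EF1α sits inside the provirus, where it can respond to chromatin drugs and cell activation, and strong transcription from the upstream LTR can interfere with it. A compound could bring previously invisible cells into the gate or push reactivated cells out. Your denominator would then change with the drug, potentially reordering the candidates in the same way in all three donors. Tracking mCherry-positive counts will help flag that, but the cassette's position raises a deeper question. Can this provirus still respond normally? Replacing part of env puts the cassette in the intron between the tat and rev coding exons. If it disrupts their expression, cells will lack the proteins needed to make Gag-GFP, and good compounds could look inactive in every donor. Experience with such reporters differs between labs, so you need to test this one.

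I would spend the first two weeks and a few hundred dollars in Jurkats, supplying Tat and Rev separately to reporter-bearing cells alongside an empty plasmid, with and without PMA/ionomycin. Some gain from Tat is normal. A feeble response to stimulation that added Tat or Rev restores would point to a construct defect. In that case, borrow a validated reporter whose cassette lies downstream of both genes, accepting the loss of Nef.

Thaw the donor cells only once you have a responsive reporter, and choose the two compounds that most consistently beat DMSO at tolerated doses.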